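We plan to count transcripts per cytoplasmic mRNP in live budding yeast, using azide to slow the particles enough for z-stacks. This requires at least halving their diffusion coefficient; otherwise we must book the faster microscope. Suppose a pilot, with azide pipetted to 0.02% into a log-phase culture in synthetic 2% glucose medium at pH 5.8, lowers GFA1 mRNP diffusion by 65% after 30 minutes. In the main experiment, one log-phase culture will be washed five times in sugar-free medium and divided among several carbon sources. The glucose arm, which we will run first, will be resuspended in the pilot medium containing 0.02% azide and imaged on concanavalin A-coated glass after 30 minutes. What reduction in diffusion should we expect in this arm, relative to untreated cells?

A 65% reduction clears the required halving, and the glucose arm has the same nominal medium, dose and incubation as the pilot. The easy prediction is 65% again. What differs is that the pilot cells stayed in the liquid they had grown in, whereas these will be washed and given fresh medium.

Were the particles to remain too fast despite careful handling, I would look first at that exchange. Concanavalin A holds the cell wall and should hardly affect cytoplasmic motion. Carryover from the washes would barely dilute the glucose or azide. Brief starvation can itself slow mRNPs, but that should largely reverse during thirty minutes with glucose, provided fermentation resumes.

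The acidity of the medium is harder to dismiss. Azide enters mainly as uncharged hydrazoic acid, whose pKa is about 4.7. Fermenting yeast can maintain ATP without respiration, so strong slowing probably depends on acid entry and cytoplasmic acidification as well as respiratory inhibition. Synthetic medium is usually weakly buffered, and growing yeast acidify it. I read pH 5.8 as the value when it was prepared, in which case the pilot culture could easily have been near pH 4 when the azide went in.

At pH 4, over 80% of the azide is protonated, compared with about 7% at pH 5.8. Fresh medium could thus deliver roughly a tenth of the permeant dose, and a dilute suspension is unlikely to reacidify it within half an hour. Glucose-fed cells should cope with that load much better. This concern would fade if the pilot had been held at 5.8, but no buffer is mentioned.

I expect a reduction of only about 20–30%, short of halving, and would book the faster microscope. My one check would be to measure the pH of a culture grown to the pilot density. I am moderately confident of missing the threshold, while the percentage itself is a rough estimate.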